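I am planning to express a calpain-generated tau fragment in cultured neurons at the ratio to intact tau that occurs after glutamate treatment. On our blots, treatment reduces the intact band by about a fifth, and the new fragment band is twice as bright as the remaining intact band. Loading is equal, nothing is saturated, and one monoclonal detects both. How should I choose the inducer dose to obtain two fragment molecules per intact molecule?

Your fragment gained about eight times the signal that its parent lost. Each cut molecule can supply only one copy of that epitope, so unless synthesis or extraction changed, the antibody probably favors the fragment. Identical epitopes do not ensure identical detection, even after denaturation. Your two-to-one target could be far too high.

Establish the target before titrating inducer. Partially digest purified tau with calpain, verify the matching fragment by mass spectrometry, and run parallel dilutions for Coomassie and immunoblotting. Using linear signals at equal loads, calculate each form's factor as blot intensity × sequence mass ÷ stain intensity. Avoid apparent masses, because tau migrates anomalously.

The molar ratio is approximately your fragment-to-intact signal ratio multiplied by the intact factor and divided by the fragment factor. This kind of bias is documented only qualitatively in one other protein, so validate the factors with a second stained digest spiked into denatured neuronal lysate.

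Then choose the dose that reproduces the corrected ratio. If your construct adds a tag or has different ends, calibrate it separately.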